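# Mixing saliva just before pipetting causes false negatives in extraction-free RT-PCR

When a crude sample goes straight into RT-PCR, resuspending its sediment can hide a target that is present. In heated, buffered saliva spiked with inactivated SARS-CoV-2, mixing just before transfer raises the threshold cycle (Ct). Some samples barely change, but others turn from positive to negative. Letting the same samples settle markedly improves detection. The usual habit of mixing to get a representative aliquot therefore works against you here.

The likely reason is that mixing carries inhibitory particulates into the reaction, although debris could instead disturb the small-volume transfer or the fluorescence reading. Either way, keep the sediment out of the tip.

Finish all mixing when you add the buffer, then let the tube settle and pipette only the supernatant. One set of conditions that works is to heat 20–50 µL of saliva at 95 °C for 30 minutes, add an equal volume of 2× TBE-Tween (Tris-borate-EDTA with detergent), and leave it at room temperature for five minutes. Then transfer 5 µL of the upper liquid into 15 µL of master mix. If you disturb the sediment, let it settle again.

Settling is only a partial fix. For unknown reasons, roughly one spiked saliva in ten still reads negative, as do some salivas from swab-positive people. The human RNase P control amplifies in these samples, so its signal does not show that the virus would have been detected. If you suspect infection despite a negative result, test a swab or try RNA extraction, although rescue by extraction isn't established.

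The benefit of settling is known for spiked saliva in a SYBR Green assay targeting the viral N1 region. It isn't established for naturally infected saliva, probe-based assays, other buffers or other pathogens, but do not assume that mixing is harmless there. Purified RNA contains no saliva sediment and can be mixed as usual.

Results differ between labs, so check the effect in yours. Spike a range of individual negative salivas with inactivated virus at about a million genome copies per mL, heat and buffer them, then split each and compare freshly mixed with settled, in replicate on one plate. If mixing repeatably gives later or missing Ct values, even in only some salivas, your assay is affected.

By default, let heated, buffered saliva settle for at least five minutes, pipette only the supernatant, and do not treat a negative result as ruling out infection.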